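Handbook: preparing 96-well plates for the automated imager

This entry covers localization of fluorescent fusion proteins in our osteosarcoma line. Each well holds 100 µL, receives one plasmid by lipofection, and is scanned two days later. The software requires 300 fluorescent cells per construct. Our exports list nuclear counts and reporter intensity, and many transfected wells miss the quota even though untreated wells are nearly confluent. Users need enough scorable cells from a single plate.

The usual remedy is to seed more cells and scan more fields, but neither blocks the apoptosis that lipofection can trigger. The imager overlooks cells that have died and floated away.

1. Dilute 20 µL of 50 mM Q-VD-OPh in DMSO into 10 mL of complete medium. Preparing this 100 µM mixture in bulk avoids tiny pipetting volumes.
2. Put it on the cells 20 minutes before the complexes. Inhibiting caspases in advance can improve survival and the proportion expressing.
3. Keep it present through transfection and any feeding until the 48-hour scan, so protection continues.
4. Validate in triplicate against 0.2% DMSO and untransfected wells, because evidence for this format is lacking. Include 10 and 30 µM, since less may suffice.
5. Harvest validation wells with their supernatants so that dead cells count. Using a viability dye, compare total cells × viable fraction × fluorescent fraction of viable cells.
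6. Omit the inhibitor for constructs probing caspase-dependent processes, which it would disrupt. Interpret stress-sensitive localization cautiously, because rescued cells may remain stressed.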